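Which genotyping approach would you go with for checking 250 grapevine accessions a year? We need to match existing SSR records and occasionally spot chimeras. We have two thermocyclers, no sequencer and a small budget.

I'd run fluorescent SSR PCRs yourselves and send the plates out for capillary fragment analysis. That matches your existing records, and 250 samples a year won't justify a sequencer.

Use the nine standard markers: VVS2, VVMD5, VVMD7, VVMD25, VVMD27, VVMD28, VVMD32, VrZAG62 and VrZAG79. Two or three multiplexes come to roughly six to nine plates a year. Extract young leaves with CTAB plus PVP, and start with 10 to 20 ng of DNA, 0.2 µM primers and 30 cycles, annealing near 56 °C. Confirm the provider's dye set before ordering primers.

Put two or three known cultivars on every plate, because sizes shift between laboratories and you'll need per-locus corrections to match your records or VIVC.

Ask for raw traces, since chimeras often appear as a third peak that automatic calling discards. Confirm with a fresh extraction, then compare leaf with wood or roots from a cutting, which lack the L1 layer. Extra alleles at many loci suggest mixed DNA. Nine markers will miss most chimeras and rarely separate clones or colour sports.

The alternatives suit narrower needs:

- Full-service genotyping is better if staff time is your main constraint.
- M13-tailed primers save on dyes for occasional extra loci, but multiplex less easily.
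- Silver-stained polyacrylamide gels work if shipping is impractical, though sizing and faint third alleles are harder to trust.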